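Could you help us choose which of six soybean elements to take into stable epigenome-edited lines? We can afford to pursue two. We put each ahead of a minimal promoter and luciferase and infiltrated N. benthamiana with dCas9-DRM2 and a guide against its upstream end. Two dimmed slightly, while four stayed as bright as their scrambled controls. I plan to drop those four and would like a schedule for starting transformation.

Schedule another leaf round first, because those four may include your best candidate. An element that the host has already methylated can ignore DRM2 while depending strongly on methylation.

Start by retesting all six with the dCas9-TET1 demethylase. Add central and downstream guides, each delivered individually, since your end guides may edit too far from the important sites. Include scrambled guides, dead TET1, dCas9 alone, and active and dead DRM2, along with promoter-only and methylation-independent reporters.

Next, divide each within-leaf targeting/scrambled ratio for active enzyme by its dead-enzyme equivalent, and test the logarithm against zero across plants. With TET1, a quotient below one indicates that methylation sustains expression, and one above indicates repression. DRM2 runs in reverse. Discount shifts shared by the binding controls.

Before dropping anything, bisulfite sequence scrambled and targeted reporters to see whether editing happened. Host methylation is only weakly evidenced, and DRM2 might simply be inefficient. Saturated elements can get their gain-of-methylation test in budding yeast, though failure there excludes nothing.

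Then transform with the two showing the clearest verified responses.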